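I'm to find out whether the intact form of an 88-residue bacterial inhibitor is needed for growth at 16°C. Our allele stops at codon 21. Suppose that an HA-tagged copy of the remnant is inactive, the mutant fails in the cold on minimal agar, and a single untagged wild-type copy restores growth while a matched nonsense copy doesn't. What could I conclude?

My only direct test of the remnant uses a modified version, which gives me pause. An appendage that large relative to its carrier can spoil its interactions, and a twenty-residue peptide can apparently be fully active until tagged. So this allele might not be null.

How would that mislead me? Surviving activity could cover for the missing protein, giving normal growth and a false verdict of "dispensable". But I'm supposing a growth defect that the intact gene repairs. Whatever the bare peptide can do, it isn't enough in the cold.

I could conclude that the intact protein is needed under these conditions. I'll run the ordinary complementation test, with no further constructs.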